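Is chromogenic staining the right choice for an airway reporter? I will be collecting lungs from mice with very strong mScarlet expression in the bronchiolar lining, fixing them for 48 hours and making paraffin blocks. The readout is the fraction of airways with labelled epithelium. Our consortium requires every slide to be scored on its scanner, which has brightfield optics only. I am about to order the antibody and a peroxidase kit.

An abundant fluorescent protein can keep glowing in mouse lung after formalin and paraffin. With a fluorescence microscope, that can spare you the antibody, although labs report mixed success and you would first verify it against a stained neighbouring section.

What settles your case is the required scanner. Brightfield optics cannot read even perfectly preserved fluorescence, so the reporter has to be revealed with a chromogen. Order the kit and an mScarlet-reactive antibody suitable for paraffin, run your normal protocol beside a reporter-negative lung, counterstain with haematoxylin and score the airways.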